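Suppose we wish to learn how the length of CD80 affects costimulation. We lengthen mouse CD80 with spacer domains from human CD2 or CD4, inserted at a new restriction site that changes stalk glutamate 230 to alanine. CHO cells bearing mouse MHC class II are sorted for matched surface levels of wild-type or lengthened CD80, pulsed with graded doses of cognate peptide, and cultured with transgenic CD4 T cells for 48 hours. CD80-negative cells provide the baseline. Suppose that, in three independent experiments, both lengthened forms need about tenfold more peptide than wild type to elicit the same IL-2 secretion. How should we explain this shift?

The signal starts with CD80 reaching the surface and binding CD28, and your lengthened forms differ from wild type by E230A as well as by the spacer. Since both share that substitution, their agreement cannot exclude it. To explain the result, though, one stalk residue would have to remove a substantial part of CD80's activity. It lies far from the membrane-distal IgV domain that binds CD28, alanine is a mild replacement in a linker, and any loss through misfolding or retention is largely accounted for by matching surface levels. I think it an unlikely cause, although an E230A-only construct would test it directly.

Next, the peptide must be displayed on class II, and separately sorted CHO lines can differ in MHC expression. Explaining the shift this way would take something approaching a tenfold deficit in both lengthened lines. That is improbable for sorted populations from one parent, and a class II stain would readily reveal it.

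Finally, the IL-2 remaining at 48 hours is what was secreted minus what the T cells consumed. Uptake can alter the height and shape of the curves, but these are the same responders, compared at equal IL-2 output. The lengthened forms would have to drive much greater consumption for the same production, and there is little reason to expect that.

The best explanation is therefore that lengthening CD80 makes it a less effective costimulator, so more TCR stimulus is needed to reach the same output. Normal CD28–CD80 and TCR–peptide–MHC pairs both span roughly 15 nm, allowing them to share close contacts that exclude the bulky phosphatase CD45. A longer ligand would fit those contacts poorly, weakening CD28 engagement or its signalling alongside the TCR. That geometry is a plausible mechanism, though IL-2 alone does not prove it. The CD80-negative curve will tell you how much costimulation remains.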